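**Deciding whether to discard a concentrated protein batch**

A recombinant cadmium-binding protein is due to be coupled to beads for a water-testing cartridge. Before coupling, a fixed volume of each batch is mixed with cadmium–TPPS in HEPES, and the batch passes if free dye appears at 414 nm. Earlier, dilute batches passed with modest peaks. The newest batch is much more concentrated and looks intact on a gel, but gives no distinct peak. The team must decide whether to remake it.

The failing cuvette contains more protein than the earlier ones, and no detergent. Protein can bind released TPPS and shift its absorbance toward the cadmium complex at 432 nm, so a concentrated, active batch may look dead. Hold the batch and retest with SDS to suppress this effect. A larger aliquot would probably hide the signal further.

1. **Remake the reagent.** Use final concentrations of 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS and 6 µM cadmium sulfate. Wait for the 432 nm band, then bring SDS to 0.1%.
2. **Check the diagnosis.** Leave out cadmium and scan the dye with and without the batch, then repeat both scans with SDS. A protein-induced shift that detergent removes demonstrates interference. Work from 0.1% to find the minimum that keeps the peak at 414 nm at the highest load used.
3. **Match the batches.** Test old and new material at about 0.05 mg/mL from 400 to 450 nm. Look for increased 414 nm and decreased 432 nm absorbance relative to reagent without protein.
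4. **Validate the reading.** Use 0.1 mg/mL lysozyme as the negative. Spike EDTA into a cuvette containing the batch. If no 414 nm peak develops, the test still cannot support rejection.
5. **Separate crude lots first.** Run size exclusion without SDS, introduce reagent downstream, and monitor 225 nm for protein and 414 nm for dye. Confirm dye recovery and complex stability at your pump ratio, because dilution lowers SDS and may shift pH. Take material for coupling from a separate run without reagent.

Base the final decision on a measurement free of dye and detergent, such as isothermal titration calorimetry. The color test is qualitative and cannot establish cartridge capacity. It has been tried on few proteins, and yours may not stay folded in SDS. Weak or slow binding, or scarce sites satisfied by surplus cadmium, can also leave the spectrum unchanged.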